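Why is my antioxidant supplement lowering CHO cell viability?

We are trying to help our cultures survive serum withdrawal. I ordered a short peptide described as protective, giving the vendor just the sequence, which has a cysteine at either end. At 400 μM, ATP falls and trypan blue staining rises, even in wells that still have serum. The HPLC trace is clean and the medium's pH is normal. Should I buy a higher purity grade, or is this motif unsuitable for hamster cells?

Check the termini on your certificate, and if they read H- and -OH, buy the acetylated, amidated version. A sequence-only order normally gives free ends, whereas your source's methods may specify caps. Short peptides with terminal cysteines can be protective with those caps and severely toxic without them. Extra purification would just give you a cleaner sample of the same harmful molecule.

Little evidence is available on this effect, so confirm it in CHO cells. Run the two forms side by side at roughly 10 to 600 μM without the stress, keeping other conditions as close to your assay as possible. Convert the signals to viability with 100 × (treated − blank)/(untreated − blank). Include catalase in some wells. A free amine near a thiol may encourage metal-catalyzed peroxide formation, and relief by catalase would support that unproven explanation.

Then try reduced, capped peptide at the start of serum withdrawal, using only doses that left around 90% viability or better. Match any reductant across controls and keep both readouts, since capping does not guarantee protection in a new model.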